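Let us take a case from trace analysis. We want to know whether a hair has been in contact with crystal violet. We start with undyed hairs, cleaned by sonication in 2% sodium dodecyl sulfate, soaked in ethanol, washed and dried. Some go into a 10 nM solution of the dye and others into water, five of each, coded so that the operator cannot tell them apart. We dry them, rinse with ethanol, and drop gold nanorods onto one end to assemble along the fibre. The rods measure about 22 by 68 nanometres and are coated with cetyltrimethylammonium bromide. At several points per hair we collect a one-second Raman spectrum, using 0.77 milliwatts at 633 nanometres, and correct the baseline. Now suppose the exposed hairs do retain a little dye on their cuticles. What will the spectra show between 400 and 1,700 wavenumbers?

Our signal comes mainly from molecules within a few nanometres of the gold, especially between rods. Crystal violet also absorbs at 633 nanometres, so we gain resonance on top of surface enhancement, while the gold quenches nearby fluorescence.

What would we see without dye? The abundant surfactant can give bands near 760 and 1,450 wavenumbers, and keratin near 1,003, 1,450 and 1,650. Pigmented hair adds broad melanin humps near 1,380 and 1,580. To hide the dye, these would have to swamp its sharp bands, but surfactant and keratin are weak, nonresonant scatterers, and baseline correction removes much of the broad background. None reproduces the dye's full pattern, and our water-treated hairs reveal them all.

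Could the positively charged coating keep the cationic dye away from the gold? It may cost us intensity, but the rods dry directly onto the dye-bearing cuticle, so we need not rely on adsorption from solution.

We therefore expect exposed hairs to show crystal violet's fingerprint, with prominent bands near 1,620, 1,370 and 1,175, and others around 1,585, 915, 800, 725 and 440. Intensity will vary between spots with rod packing. Controls should show only weak background features, so several dye bands appearing together will identify the exposed hairs.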